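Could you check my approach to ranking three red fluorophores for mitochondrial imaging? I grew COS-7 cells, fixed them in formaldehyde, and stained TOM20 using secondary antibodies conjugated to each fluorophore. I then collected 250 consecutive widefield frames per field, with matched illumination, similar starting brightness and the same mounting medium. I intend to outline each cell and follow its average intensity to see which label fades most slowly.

Your approach is suitable. Whole-cell averages become misleading in living cells when light damages mitochondria and released dye goes on fluorescing in the endoplasmic reticulum. Your cells are fixed and the fluorophores are attached to bound antibodies, so that process does not apply. Fading within the outline is a fair measure of fading on mitochondria.

Keep one outline for each cell throughout the stack and place a background region in an empty area nearby. Check that the focus is steady, the cell stays inside its outline and no pixels are saturated. Measure the cell mean, C, and background mean, B, on the unprocessed frames, then plot [C(n) − B(n)]/[C(1) − B(1)] against frame number n.

For each fluorophore, report the frames taken to lose 20% and the fraction left at frame 250, since labels sometimes separate only late. Use several previously unexposed fields and show the spread among cells. You can rank the labels directly from those curves, stating that the order applies to this mounting medium and illumination.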